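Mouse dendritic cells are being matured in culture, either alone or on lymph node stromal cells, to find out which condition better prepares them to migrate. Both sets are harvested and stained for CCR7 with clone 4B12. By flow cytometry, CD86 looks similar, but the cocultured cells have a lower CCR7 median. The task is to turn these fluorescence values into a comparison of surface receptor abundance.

Let R be surface receptor abundance and f the fraction hidden from antibody. Background-subtracted median fluorescence is approximately S = kR(1 − f), where k reflects staining and detection.

Bound chemokine, especially CCL19, hinders 4B12 binding. A ligand-rich coculture can therefore lower S while R stays constant, and one measurement cannot separate the two unknowns.

Stripping ligand supplies a second equation, S(acid) ≈ kR. Dividing gives f ≈ 1 − S(mock)/S(acid), a rough index because stripping may be incomplete or damaging.

To obtain both values, split every culture while cold. Mock-wash one half and give the other ice-cold 0.2 M acetic acid with 0.5 M NaCl. Neutralize immediately, wash twice and stain identically, including viability dye and fluorescence-minus-one controls. If cocultured cells rise to match washed controls, masking is likely. A remaining gap calls for permeabilized staining and mRNA measurements.

Evidence is limited and mixed, so check these assumptions on dendritic cells loaded with CCL19 on ice. Try 15–60 seconds, choosing the shortest exposure that restores staining while sparing viability, lineage markers and unloaded cells' signal.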